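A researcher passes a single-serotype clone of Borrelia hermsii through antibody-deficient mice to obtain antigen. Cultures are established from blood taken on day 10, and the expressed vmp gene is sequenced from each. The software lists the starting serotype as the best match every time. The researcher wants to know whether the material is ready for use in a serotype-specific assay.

Question 1. What are these cultures likely to contain?

Most probably hold both the starting serotype and switched variants. Gene conversion needs no antibody pressure. The lack of antibodies simply lets the founder survive, so it can remain the best match in a mixed population.

Question 2. How should the existing material be judged?

Examine each culture before pooling. Look for superimposed sequencing peaks, and compare intact and restriction-digested expression-locus amplicons with those of the inoculum. Surplus fragments in a complete digest point to variants. Settle uncertain results by deep sequencing, keep only what meets the assay's purity requirement, and verify the protein by immunoblot. Mixed material may still suit assays that do not distinguish serotypes.

Question 3. Which change matters most next time?

Collect as soon as there is enough material, with minimal growth in culture afterward. Day 3 is worth trying, but undetectable switching at that point is known only from mice with normal immunity. Even the day-10 expectation rests on little evidence, so type a pilot time series to set the schedule.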